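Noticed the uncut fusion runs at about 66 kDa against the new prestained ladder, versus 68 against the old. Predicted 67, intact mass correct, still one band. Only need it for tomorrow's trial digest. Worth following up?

No, go ahead with the digest. Both readings are within about 1.5% of the predicted size, which is better agreement than SDS-PAGE can promise. The attached dyes alter how prestained markers migrate, so a 2 kDa difference between ladders is routine. The correct intact mass is much stronger evidence than either gel estimate.

Tomorrow, run uncut fusion beside the digested samples and judge cleavage against that lane. Ideally, use an aliquot incubated in the same buffer without protease, so it also shows any breakdown during the incubation. About 2 µg of fusion per lane is enough for Coomassie, or nearer 5 µg if the released tag is small. Samples at zero, one, two and four hours, plus overnight, cover most tag-removal proteases. Stop each by heating in sample buffer as soon as it is taken.

The products may also read slightly off against the new ladder, so look for the fusion fading as bands of roughly the right sizes appear. If the protease is close in size to either product, give it a lane of its own. A line in the notebook recording the ladder change is all the follow-up this needs.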